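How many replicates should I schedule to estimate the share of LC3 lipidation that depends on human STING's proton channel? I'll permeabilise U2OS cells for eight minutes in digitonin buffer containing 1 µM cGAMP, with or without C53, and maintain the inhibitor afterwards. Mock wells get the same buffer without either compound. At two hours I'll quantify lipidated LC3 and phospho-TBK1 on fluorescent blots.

Digitonin stress is the obvious worry, but your mock wells account for it. What affects the schedule more is that you equate the inhibitor-sensitive share with one molecular function. A drug that also cuts off an earlier step adds that step's contribution to the difference, in every replicate. People tracing proteins to lysosomes face this with bafilomycin, which blocks digestion but can also hold cargo in the Golgi, probably because the pump it inhibits works there too.

For you, the earlier step is getting STING to the vesicles where LC3 is lipidated. You could obtain a very precise figure near 100% without having isolated the channel.

C53 delivered with cGAMP can stop STING in pre-Golgi puncta, and phospho-TBK1 won't warn you, because those puncta still signal. This isn't seen consistently across laboratories, so book an imaging pilot first, including your present condition.

Stain STING and GM130 at 0, 30, 60, 90 and 120 minutes. Move C53 to the agonist-only Golgi peak, around 30 minutes, before LC3 puncta form. Don't wait until two hours, when lipidation has saturated and won't reverse. Set your replicate number from the variance under this delayed schedule, and include confocal coverslips confirming that STING enters and exits the Golgi.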